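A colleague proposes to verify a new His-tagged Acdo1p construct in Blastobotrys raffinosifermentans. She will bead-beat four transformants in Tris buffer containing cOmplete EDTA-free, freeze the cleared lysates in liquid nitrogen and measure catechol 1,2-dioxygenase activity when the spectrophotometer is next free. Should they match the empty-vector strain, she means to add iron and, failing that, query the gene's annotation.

This plan is likely to make a good construct look dead. The tablet can cut Acdo1p activity by more than 90%, and the freezing step destroys it. Both must go. Substituting the refrigerator would still sacrifice roughly half within a day.

She should harvest when the instrument is available, lyse cold near pH 7.5 with neither cocktail nor EDTA, and immediately monitor 260 nm using 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. She should include a known-active sample and deduct the empty-vector slope.

Iron loading deserves attention only if soluble protein remains inactive after that. At 1 mM in the assay, ferric chloride does not improve active enzyme, while ferrous sulfate cuts its rate by about half.

To keep some enzyme, she should purify it promptly by metal affinity, desalt into PBS at pH 7.4 and hold it at 4°C, where nearly all the activity lasts about eight weeks. I recommend going ahead once the plan specifies immediate assays of inhibitor-free lysate.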